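Read hastily, an inhibitor's failure to slow mouse blood stem cells in albumin medium says that the interferon signalling it dampens is dispensable. Yet it does slow them in a less inflammatory medium. Cytokines possibly replace the signal, though albumin might simply bind the drug.

Likewise, a plant immune receptor given a new recognition domain can still capture its old partner, so the swap seems to have failed. In fact, the rest of the receptor maintains the association. Both readouts hide a loss if something else supplies the outcome.

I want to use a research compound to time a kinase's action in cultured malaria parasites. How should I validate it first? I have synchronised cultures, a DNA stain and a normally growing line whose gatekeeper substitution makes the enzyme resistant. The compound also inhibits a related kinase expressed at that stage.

Normal growth is another outcome that doesn't tell me what sustains it. A gatekeeper mutant can lose half its activity and apparently make up the difference through another kinase, my counterpart of the cytokines or the remaining receptor. The twist is that my compound could hit the substitute. Resistance might vanish or reverse, and I'd discard a useful probe. The evidence is from one kinase, so this is only a suspicion.

I'll compare mutant and wild-type phosphorylation of a separate substrate, per amount of enzyme. Then I'll run full curves on both lines with my compound, a selective inhibitor of the relative, a second target inhibitor that spares it and that the mutant enzyme resists, and an unrelated drug. Compensation should make the mutant hypersensitive to the relative's inhibitor, but not to the last two.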